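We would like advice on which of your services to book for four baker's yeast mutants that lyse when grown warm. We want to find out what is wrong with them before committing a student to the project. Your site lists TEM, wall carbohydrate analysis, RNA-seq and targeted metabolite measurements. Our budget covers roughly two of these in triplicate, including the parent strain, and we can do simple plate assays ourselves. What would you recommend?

I would book wall carbohydrate analysis and targeted metabolites, specifying glycerol and trehalose. Lysis when warm usually reflects a faulty wall or a failure to signal for its repair, but can also come from excess internal pressure due to retained glycerol. Wall analysis tests the first and glycerol tests the last, while trehalose reports on heat protection.

Run the plate assays first, as a week's work could change that choice. Spot tenfold dilutions on YPD at 25, 30 and 37°C, with and without 1 M sorbitol. At the permissive temperature, try calcofluor white (10 to 50 µg/ml), caspofungin (roughly 25 to 200 ng/ml), caffeine (5 to 10 mM) and 1 M NaCl. If you have a spectrophotometer, add a Zymolyase digestion of log-phase cells with a no-enzyme control, and also check survival after transfer from sorbitol medium into water.

Sorbitol rescue supports osmotic lysis but fits all three causes, as does caspofungin sensitivity. Fast digestion favours a weak wall, while slow digestion with death on transfer to water suggests trapped glycerol, although a faulty wall can also digest slowly after remodelling. Strong caffeine sensitivity hints at a signalling defect, which you can follow up with a phospho-Mpk1 blot.

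If all four digest quickly, I would replace metabolites with TEM, which shows wall layers and bud neck defects. TEM is also the better choice if cells form chains or burst at the neck. I would leave RNA-seq until later, because different causes tend to produce a similar wall stress response, although it is useful if the genes are suspected transcriptional regulators.

Five strains in triplicate makes 15 samples per service at one condition. Use independent mid-log cultures without sorbitol. For wall analysis, shift to 37°C for an hour or two, or less if lysis starts sooner, since leaking cells give misleading results. Take metabolite samples before the shift, because retained glycerol is already high in unstressed cells, and freeze a shifted set in case you need heat-induced trehalose later. For glycerol, filter rapidly without a water wash, freeze immediately, and save some medium and a matched sample for dry weight.

Before committing a student, confirm that each phenotype segregates 2:2 or is complemented by the wild-type gene.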